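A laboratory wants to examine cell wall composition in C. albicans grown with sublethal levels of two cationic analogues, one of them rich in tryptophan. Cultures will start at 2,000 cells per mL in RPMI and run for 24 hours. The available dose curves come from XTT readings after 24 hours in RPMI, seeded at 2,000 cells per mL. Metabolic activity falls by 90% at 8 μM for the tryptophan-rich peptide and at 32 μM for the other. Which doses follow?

Any potency value reflects the salt, cell density, exposure time and endpoint under which it was measured. When a value comes from brief killing in low-salt buffer, all of these change on moving to a dilute growing culture. Analogues can then shift by very different factors, because they differ in salt tolerance.

Here the curves were obtained in RPMI, at 2,000 cells per mL, over 24 hours, exactly as the cultures will be grown. Whatever salt does to each peptide is already contained in its number. The conversion factor is therefore one for both, and the tryptophan content calls for no further adjustment.

The doses follow in the ordinary way. A concentration that removes 90% of metabolic activity leaves too little material, so step down one or two twofold dilutions. That gives 2 to 4 μM for the tryptophan-rich peptide and 8 to 16 μM for the other. Use the existing curves to pick the point with enough biomass. At harvest, confirm as usual that the cells grew well, though less than controls, and that most have intact membranes.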